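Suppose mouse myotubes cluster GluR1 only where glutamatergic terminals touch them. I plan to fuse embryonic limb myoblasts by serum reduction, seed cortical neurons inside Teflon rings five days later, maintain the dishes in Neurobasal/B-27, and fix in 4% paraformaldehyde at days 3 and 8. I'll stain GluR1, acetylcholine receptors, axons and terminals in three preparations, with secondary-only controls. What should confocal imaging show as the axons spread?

Let's put the clocks side by side, counting from neuronal seeding. Cortical neurons take a day or two to establish axons, which then extend at very roughly 100–400 µm a day. By day 3 we have less than a millimetre of growth, much of it spent getting beneath the ring. By day 8 we have roughly one to three millimetres. Receptor clustering takes hours to a few days after contact, so axon arrival should set the pace, and our two fixations should bracket it near the ring.

Could Neurobasal/B-27 itself induce GluR1? It might alter background expression, but it bathes every myotube, whereas a terminal touches only about a square micrometre. If clustering requires contact, as we are supposing, extra expression gives us diffuse staining and cannot place clusters beneath terminals. Uncontacted myotubes in the same dish provide the comparison. We would need neuron-free dishes to claim that neurons switch on expression, but that goes beyond where the receptors cluster.

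We should also ask whether the muscle lasts long enough. At the final fixation it has been differentiating for about 13 days, by which time some contracting myotubes may detach. That would reduce the number of usable fields, but primary cultures can last this long, and partial loss would not change the pattern on the survivors.

At day 3, then, we expect few axons outside the ring and few or no GluR1 clusters on muscle. By day 8, we should see more axons crossing myotubes, with GluR1 clusters apposed to terminal markers, commonest near the ring and absent from unreached cells. Not every crossing will make a synapse. Acetylcholine receptors should remain diffuse or in spontaneous patches, without consistent alignment to terminals. Because neurons also express GluR1, we should use z-stacks to check that the clusters follow the muscle surface.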